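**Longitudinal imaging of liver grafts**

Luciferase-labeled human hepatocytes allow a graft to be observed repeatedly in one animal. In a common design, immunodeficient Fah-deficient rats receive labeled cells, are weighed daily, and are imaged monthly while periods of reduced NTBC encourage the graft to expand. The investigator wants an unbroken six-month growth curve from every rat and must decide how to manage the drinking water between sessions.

Restore NTBC on predetermined dates. Beginning a week before transplantation, alternate seven days at 0.2 mg/L with four days at 5 mg/L. Waiting for weight loss risks fatal delay, since weight tracks liver injury poorly in these rats, and the light signal reports only on the graft. Even the reduced dose needs its time limit, as nine-day periods may kill around half a cohort. Rescue sick animals early, and never extend selection to brighten a signal. Because supporting data are few, first confirm tolerance in ungrafted rats by survival, enzymes, and fibrosis.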